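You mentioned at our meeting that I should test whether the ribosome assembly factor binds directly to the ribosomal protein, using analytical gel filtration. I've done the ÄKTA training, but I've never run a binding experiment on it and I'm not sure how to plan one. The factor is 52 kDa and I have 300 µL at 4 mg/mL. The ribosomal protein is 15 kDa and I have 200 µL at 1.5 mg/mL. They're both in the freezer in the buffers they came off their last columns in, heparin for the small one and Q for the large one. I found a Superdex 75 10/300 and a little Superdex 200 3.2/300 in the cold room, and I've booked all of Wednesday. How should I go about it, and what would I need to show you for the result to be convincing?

Use the Superdex 200 3.2/300 for three runs: each protein alone, then the mixture. It needs little protein, and your stocks (77 µM factor, 100 µM ribosomal protein) allow repeats.

- On Tuesday, equilibrate in filtered 20 mM HEPES pH 7.5, 200 mM NaCl, 0.5 mM TCEP. Set the column's pressure limit and use short, narrow tubing.
- On Wednesday, exchange both proteins into that buffer with spin desalting columns, since leftover salt could prevent binding. Spin, remeasure concentrations and check A260/A280, as values near 1 or above suggest RNA, which could bridge them.
- Prepare 60 µL samples with 20 µM factor, 30 µM ribosomal protein, or both. Leave 30 minutes on ice and spin again.
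- Inject 50 µL at 0.04 mL/min, allowing about 75 minutes each. Collect 100 µL fractions and run the same ones from each run on SDS-PAGE.

Show me overlaid chromatograms with those gels aligned underneath, ideally with a repeat of the mixture. Going from 52 to 67 kDa may barely shift the peak, so the convincing result is the small protein moving into the factor's fractions, clear of the void, only when mixed.

If the small protein precipitates or sticks to the column, try 300 mM NaCl throughout, or mix the two before lowering the salt. No co-elution could still mean weak binding, so we would try a pull-down next. If both stay soluble, we could also repeat the runs with as little as 5 mM NaCl, since salt screens contacts between opposite charges. Binding seen only there could be nonspecific, so it would need confirming off the column, ideally with a charge mutant.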